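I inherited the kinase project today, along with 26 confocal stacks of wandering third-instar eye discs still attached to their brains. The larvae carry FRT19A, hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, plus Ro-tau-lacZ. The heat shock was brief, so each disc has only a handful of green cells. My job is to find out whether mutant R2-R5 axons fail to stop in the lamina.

My first instinct is to count everything beyond the lamina that carries both GFP and lacZ. That would include Bolwig's nerve, which should be GFP-positive here despite Gal80 and also expresses Ro-tau-lacZ. If a hemisphere held four correctly targeted axons, adding the nerve would turn no mistargeting into one in five.

So I will locate the nerve before scoring each stack. It arrives from the mouth hook region, has no cell bodies in the disc and follows the stalk to the larval optic neuropil. Once it is excluded, I will accept only axons that I can follow back to a green cell body in the disc. Any disc without green cells must then score zero.

Support for this labeling pattern is thin, so I want to see it in our own unshocked larvae of the full genotype. GFP-negative siblings would show me only autofluorescence.

I also need wild-type clones scored by the same rules. A few R2-R5 axons near the nerve normally reach the medulla, and I can blame the kinase only for an excess over that baseline.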